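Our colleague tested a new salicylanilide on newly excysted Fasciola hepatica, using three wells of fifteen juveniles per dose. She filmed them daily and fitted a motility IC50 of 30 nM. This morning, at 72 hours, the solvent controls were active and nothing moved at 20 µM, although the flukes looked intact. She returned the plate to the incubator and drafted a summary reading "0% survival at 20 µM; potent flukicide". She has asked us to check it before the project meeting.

Stain those same flukes for viability today, before the survival figure goes to anyone. The films establish that movement stopped. Paralysed juveniles can keep intact membranes and working enzymes for days, even at around a thousand times the motility IC50, so neither the total stillness nor the nanomolar potency shows how many died.

She should proceed as follows.

1. Take a final movement reading, comparing each dose with solvent controls at the same time point, because control activity changes during culture.
2. Immediately wash the parasites three times in phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Leave for 20 minutes at 37°C in the dark, and image both channels.
4. Count green flukes with no red as viable and red flukes with no green as dead. List ambiguous ones separately.
5. Confirm that solvent controls are green and a killing control is red. A suitable one is a susceptible strain given 40 µM triclabendazole for 72 hours. If she has none, she should include it in a repeat and treat today's staining as provisional.
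6. Calculate 100 × viable flukes / flukes examined, giving counts and replicates for each dose apart from the movement data.

Meanwhile, the summary should read: "Motility inhibition IC50 30 nM; 0 of 45 moving at 20 µM after 72 hours; survival not determined." That wording stands even if the meeting template demands a percentage. More filming would not settle the matter, and the evidence on how often still flukes survive is too thin to supply a correction factor.

If they stain red, she can claim flukicidal activity at that dose. If they stain green, they were immobilised but viable at that time. Paralysis may still be useful, and she can test its reversibility by washing out the compound in separate wells and continuing culture.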